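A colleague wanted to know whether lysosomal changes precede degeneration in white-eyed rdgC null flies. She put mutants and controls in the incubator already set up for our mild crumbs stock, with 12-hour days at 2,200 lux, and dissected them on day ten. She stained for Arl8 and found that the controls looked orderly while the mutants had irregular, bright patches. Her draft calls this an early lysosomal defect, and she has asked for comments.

Patches like these can arise when an intact photoreceptor handles cargo abnormally, or when a damaged cell falls apart. Arl8 staining alone cannot separate the two, and healthy controls say little about the mutant's condition.

The incubator's program suits the mild crumbs allele, whose Arl8 phenotype needs light and whose retina withstands ten days at 2,100–2,500 lux with dark nights. Flies lacking rdgC can show damage within about a week at roughly half that brightness, even with dark nights. Her samples may well have been degenerating already.

She should pilot lower intensities and shorter exposures, starting within the first couple of days and measuring lux at the vials. At each point, she should stain with phalloidin and keep only conditions that leave mutant rhabdomeres intact. She should also check that control Arl8 compartments still form rows. Room light suffices for some other endolysosomal readouts, but excessive dimming could hide an Arl8 change. She can call the defect early if spot size or intensity differs from parallel controls in intact retinas.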